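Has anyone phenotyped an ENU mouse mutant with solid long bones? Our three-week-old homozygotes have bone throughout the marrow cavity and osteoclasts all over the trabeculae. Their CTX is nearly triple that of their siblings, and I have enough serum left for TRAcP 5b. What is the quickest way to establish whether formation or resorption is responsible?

A quick serum verdict could label failing osteoclasts as hyperactive. CTX can run that high with hardly any resorption per cell, and dividing by TRAcP 5b is no safeguard, because the mutation may also reduce TRAP secretion.

Any line like yours needs a functional assay. With the cavities filled, take spleens from about six mice per genotype, generate osteoclasts on bone slices with M-CSF and RANKL, and measure pit area per osteoclast. Set a cutoff from wild-type variability first. A mutant/wild-type confidence interval wholly below it means resorption has failed, whatever your ELISA says.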